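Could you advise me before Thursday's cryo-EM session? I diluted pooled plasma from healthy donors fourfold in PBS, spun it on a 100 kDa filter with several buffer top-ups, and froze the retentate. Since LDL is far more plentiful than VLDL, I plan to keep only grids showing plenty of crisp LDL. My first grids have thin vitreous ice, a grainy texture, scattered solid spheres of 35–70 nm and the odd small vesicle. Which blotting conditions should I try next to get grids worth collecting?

Your sample is a 100 kDa retentate, which still holds immunoglobulins, fibrinogen and some albumin despite washing. That protein produces the grain and hides LDL, however plentiful it is. Keep your blotting conditions and pass grids with thin vitreous ice and discernible VLDL, meaning filled 30–80 nm spheres without bilayers. Label 18–25 nm candidates putative LDL, and do not require vesicles, which appear only occasionally. A 35 nm size exclusion column clears the background but also depletes LDL. To size LDL, pilot density ultracentrifugation or use NMR.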